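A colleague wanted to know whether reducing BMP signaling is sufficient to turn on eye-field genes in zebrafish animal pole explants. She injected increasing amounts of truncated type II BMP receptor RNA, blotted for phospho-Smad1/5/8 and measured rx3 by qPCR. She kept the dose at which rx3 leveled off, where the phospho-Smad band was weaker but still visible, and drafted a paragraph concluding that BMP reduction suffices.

The conclusion needs a phospho-Smad2 measurement. In Xenopus caps, this construct can remove most Activin/Nodal signaling while substantial BMP activity survives, and that double loss encourages retinal fate. Her plateau could reflect something similar. Reports are inconsistent, so she must test this in fish.

She should repeat the series downward, probing both phosphorylated Smads and verifying constant total Smads. Each band should be normalized to loading, then divided by the value for uninjected siblings. An SB431542 control, dosed for zebrafish, will show whether she can detect a fall in phospho-Smad2.

Her ceiling is the last dose at which phospho-Smad2 stays within control scatter, whatever rx3 does. If every effective dose exceeds it, she needs another inhibitor or a claim about both pathways.

She should then compare untreated, receptor, SB431542 and combined groups for eye-field expression and retina formation. Even the direction of the effect is uncertain outside frog caps, as continued dual inhibition can reduce eye-field expression in adherent human embryonic stem cells.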